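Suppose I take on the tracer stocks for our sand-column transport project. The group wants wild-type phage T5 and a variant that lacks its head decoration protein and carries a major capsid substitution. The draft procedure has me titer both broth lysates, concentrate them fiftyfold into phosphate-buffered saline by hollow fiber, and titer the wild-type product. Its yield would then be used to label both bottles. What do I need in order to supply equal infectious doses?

A concentrate's titer comes from two things acting together: the liquid shrinks, and some phage escapes, sticks or stops being infectious. Plaque counts show only the net result. Labeling both bottles from the wild-type yield assumes that the two strains lose the same share.

That assumption fails in T4, where mutants lacking the head proteins gp24 and Hoc lose more infectivity than other tested variants on hollow-fiber concentration into this buffer. I can't carry that finding over to T5 as fact. Still, my variant has more than one capsid change, and if it behaves similarly, phage lost at my bench would be scored as phage retained by the sand. So each strain needs its own measured recovery.

First, I'll draw four small samples from each lysate. One will just sit, one will be diluted at least 100-fold into the final buffer, one will go through the cartridge, and one will go over a size-exclusion column after centrifugation and 0.22 µm filtration. They will share the same timing and temperature, and I'll copy the full run's pressure, flow and pump passes.

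Next, I'll record every volume and do replicate plaque assays that day on the starting material, the products, the liquid crossing the membrane and a cartridge rinse.

Then I'll compare the strains using recovery = (product titer × product volume)/(starting titer × starting volume). Even a tenfold titer gain would represent just 20% recovery after fiftyfold concentration.

Where the phage goes missing tells me what to change. Decline while sitting means quicker or colder handling. Decline in buffer means testing a replacement, beginning with phosphate-free saline plus 5–20 mM calcium chloride. Heavy passage through the membrane means fitting an intact or tighter one, while a phage-rich rinse means adding a flush. For leftover loss unique to the cartridge, I'll try turning down the flow. If both routes lose phage and the buffer is harmless, I'll check for clumps and surface binding.

I'll keep the cartridge if repeat runs recover well, and switch to the column, despite its dilution, if it recovers more and still meets the dose. Either way, each bottle gets labeled with its own measured titer.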